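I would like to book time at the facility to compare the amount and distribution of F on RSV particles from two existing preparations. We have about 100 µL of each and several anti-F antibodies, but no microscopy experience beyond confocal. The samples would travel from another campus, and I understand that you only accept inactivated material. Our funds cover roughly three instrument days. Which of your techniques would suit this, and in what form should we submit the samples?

We'd suggest immunogold negative-stain electron microscopy, done with our staff, since confocal cannot resolve F on individual particles. Gold counts give relative amounts and distribution. Choose dSTORM instead if you need two-color labeling.

- Use an antibody recognizing both F conformations, such as motavizumab. Sonication or days at 4°C can irreversibly deplete prefusion F.
- Before treating anything, agree a validated inactivation method with us and your biosafety officer. The usual 4% paraformaldehyde may abolish antibody binding.
- Test your antibodies on small fixed and unfixed aliquots by ELISA. If binding drops, titrate formaldehyde around 0.05% for 12 to 24 hours at room temperature, validating inactivation separately.
- Fix about 50 µL of each preparation identically and reserve the rest. Avoid pelleting or refreezing, which damages particles.
- Ship at 4°C with inactivation records, titers, buffer and storage details, antibodies and an isotype control.

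Use one day to check particle density and labeling, then two to image about 100 particles per preparation, comparing gold counts relative to particle size.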